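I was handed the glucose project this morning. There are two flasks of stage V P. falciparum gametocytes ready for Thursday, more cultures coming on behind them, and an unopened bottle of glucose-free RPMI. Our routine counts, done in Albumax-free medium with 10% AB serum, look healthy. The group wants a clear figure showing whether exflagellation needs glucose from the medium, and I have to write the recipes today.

I can't keep 10% serum, since it carries enough glucose for full exflagellation. Leaving it out is tempting, but then my glucose-fed control could work on Thursday and falter next week. I'll therefore use 0.1% throughout washing and activation, adding 2 g/L glucose to one arm only. Diluting 5 mM serum glucose a thousandfold leaves 5 µM, far short of the roughly 100 µM needed for half-maximal activity. That should give an all-or-nothing comparison. Our pool is untested at this dilution, so I'll verify it on three independent cultures.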